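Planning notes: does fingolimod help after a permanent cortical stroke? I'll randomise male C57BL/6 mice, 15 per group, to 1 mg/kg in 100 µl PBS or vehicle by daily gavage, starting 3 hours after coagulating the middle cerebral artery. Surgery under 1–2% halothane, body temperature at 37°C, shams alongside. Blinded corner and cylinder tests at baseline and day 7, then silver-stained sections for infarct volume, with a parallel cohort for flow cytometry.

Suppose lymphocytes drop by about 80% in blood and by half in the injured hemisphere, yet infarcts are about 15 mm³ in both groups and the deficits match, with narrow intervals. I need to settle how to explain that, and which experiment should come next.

Let's follow the dose from tube to brain. Fingolimod can dissolve poorly in PBS and stick to plastic, but an 80% fall in blood lymphocytes tells us that plenty arrived. The PBS volume is trivial, and gavage stress, which can itself lower lymphocytes, is shared by both arms. Holding 37°C prevents protective cooling. Silver staining and section drying can shift absolute volumes, but should do so equally, and the behavioural tests independently agree.

Could a circulatory effect be cancelling a benefit? Fingolimod can slow the heart and alter vascular tone, while halothane depresses blood pressure and sensitises the heart to arrhythmia. However, we first dose three hours after occlusion, when the halothane has largely cleared. To hide protection, the drug would need to reduce collateral flow enough to add back almost exactly the tissue it saved. Its cardiovascular effects at this dose should be modest, so that coincidence is unlikely.

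Then we have the lymphocytes that remain. Half still reach the hemisphere, and an oral dose takes hours to act, so an early or small damaging population could escape. That is plausible and limits our claim about lymphocytes, although the verdict on this regimen stands. With no reperfusion, much of this small cortical lesion is probably committed to die within hours anyway.

We should therefore report a real negative result: fingolimod reduced lymphocyte numbers as intended, but did not improve infarct volume or deficits at day 7. Most likely, the lymphocytes it removes contribute little to damage in this setting. Next we should use the same model with near-complete antibody depletion of T cells before occlusion, alongside isotype controls, and verify depletion in the brain. Protection would suggest that fingolimod acted too late or too incompletely. Another null would argue that T cells matter little here, and would make transient occlusion the sensible place to test the drug.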